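Between days 3 and 7, dividing T cells can lose much of their integrated HIV reporter. I gather that cells expressing it are probably outgrown, while silent copies persist. A late count can thus conceal what an integration-blocking, silencing drug did at the start.

Edited cells can also fade from a culture after polyethylenimine delivers a gene editor. The edit itself is harmless, but its carriers probably received the most toxic reagent. Both readings tell me that a final population reflects who multiplied, as well as what was done.

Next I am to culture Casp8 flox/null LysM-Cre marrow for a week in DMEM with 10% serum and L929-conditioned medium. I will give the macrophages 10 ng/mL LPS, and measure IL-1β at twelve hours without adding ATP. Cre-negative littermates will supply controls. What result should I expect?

I too will be sampling the winners of a week's competition. Progenitors that lose caspase-8 correspond to the burdened T cells, and those escaping Cre to the unedited neighbours. Deficient macrophages should secrete IL-1β here, but I may see almost none, and wrongly dismiss the phenotype. Gentler delivery has no counterpart, since my burden is the deletion itself.

The proposed trouble is that needing just one excision removes caspase-8 while progenitors depend on it. With two floxed alleles, loss may come later. Reports conflict, so I must check my own cells. I will pilot flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, which can produce deficient macrophages without suppressing necroptosis. Both kinds of culture will get a deletion PCR and a caspase-8 immunoblot on day 7.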